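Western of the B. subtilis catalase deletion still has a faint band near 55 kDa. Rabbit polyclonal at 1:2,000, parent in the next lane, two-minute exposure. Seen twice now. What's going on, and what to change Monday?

Most likely the polyclonal is recognising another protein. Assuming you deleted katA, whose product runs near 55 kDa, the related catalase KatX is close enough at about 62 kDa to be a candidate, as is an unrelated abundant protein such as GroEL. Spillover from the parent lane comes next, especially if both blots had the same layout. A mixed or incorrect strain is less likely, but cheap to exclude.

Here is what I'd do on Monday:

1. Check the strain first. Streak it beforehand and put cells from several young colonies into 3% hydrogen peroxide. The parent should fizz immediately and a katA mutant barely at all. Run colony PCR with flanking and internal primers too. An internal product with a clean water control means the gene is still present, so repurify or rebuild.
2. Separate the lanes. Make fresh lysates from exponential cultures, when the other catalases are low, and load about 10 µg with two lanes of sample buffer between parent and mutant. Run a 10% gel long enough to spread out the 50 to 65 kDa region.
3. Load that set twice and cut the membrane. Probe one half at 1:2,000 as before and the other at 1:10,000, in 5% milk with three ten-minute TBST washes. Take exposures from five seconds to two minutes, since a saturated parent band makes trace background look more important than it is.

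If the band disappears under your original antibody conditions, it was spillover or a protein from older cultures. If it persists in a PCR-clean mutant, it is cross-reactivity, and slightly different migration supports that. Should you need a clean blot, preadsorb the diluted antibody overnight at 4 °C against a membrane coated with mutant lysate, or affinity purify it against the catalase.

If the Western is only there to confirm the knockout, the PCR and peroxide results are enough to carry on. Just mark the band as nonspecific in the figure.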